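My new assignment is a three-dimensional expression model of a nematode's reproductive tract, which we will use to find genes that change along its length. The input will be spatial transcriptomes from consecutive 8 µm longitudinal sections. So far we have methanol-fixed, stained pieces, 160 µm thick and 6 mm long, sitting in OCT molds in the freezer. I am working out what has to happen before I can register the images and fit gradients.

I should re-embed each piece on OCT already planed on the chuck. Cutting the molded block preserves any hidden slope, and just 1° reduces twenty end-to-end sections to about seven. I'd be registering fragments and might mistake depth differences for lengthwise gradients.

After planing, I'll keep the head angle and chuck rotation fixed, strip the cold piece of old OCT, settle it flat along the bed and promptly freeze it under chilled OCT. Both ends should emerge within a few cuts. RNA effects are little tested, so I'll check spares against conventionally embedded ones.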